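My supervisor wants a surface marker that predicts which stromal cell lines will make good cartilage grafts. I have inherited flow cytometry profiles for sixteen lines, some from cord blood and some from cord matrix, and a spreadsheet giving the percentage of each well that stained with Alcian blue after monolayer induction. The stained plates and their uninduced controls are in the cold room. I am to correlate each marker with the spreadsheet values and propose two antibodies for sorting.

Those percentages count blue cells along with blue matrix. Poor cartilage formers can stain just as strongly, but internally, so I could end up sorting for cells that merely hold dye. Before correlating anything, I will photograph coded wells in brightfield and phase contrast and count only fields with blue between and beyond the cell outlines. My outcome will be that fraction in induced wells minus that in controls, examined by tissue. The score is unvalidated, so any marker it suggests must also predict cartilage in 3D.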